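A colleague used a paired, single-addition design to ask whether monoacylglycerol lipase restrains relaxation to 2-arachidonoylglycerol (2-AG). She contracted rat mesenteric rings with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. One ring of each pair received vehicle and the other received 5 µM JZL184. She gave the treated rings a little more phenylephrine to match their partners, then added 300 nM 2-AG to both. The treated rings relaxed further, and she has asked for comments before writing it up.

The telling detail is that the treated rings needed more phenylephrine. JZL184 can relax rat mesenteric arteries on its own above 300 nM, and she used roughly 17 times that. Matching the tensions left one ring under both an extra relaxant influence and extra constrictor. Its larger response therefore cannot yet be attributed to slower 2-AG hydrolysis, and pairing does not solve this.

She should repeat the work as follows.

1. Use 300 nM JZL184, with 30 nM MAFP in separate rings, and wait 40 minutes before adding 2-AG. These covalent inhibitors inactivate the enzyme progressively, so low concentrations can suffice.
2. Before any 2-AG experiment, record inhibitor against vehicle in contracted rings for the full observation period, with no phenylephrine top-up. If treated rings lose more tone, reduce the inhibitor. This is the decisive control, especially as the size and threshold of the direct effect are not well established.
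3. Calculate each response as 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Preferably, extend the single addition to a cumulative series from 1 nM to 10 µM, comparing pEC50 for curves that plateau and areas for those that do not.
4. Require enhancement by both inhibitors, since MAFP is not selective, and check that neither boosts anandamide.
5. Pretreat other rings with 10 µM capsaicin for 30 minutes and wash it out. The 2-AG response should almost vanish, whereas relaxation from its product, arachidonic acid, would persist.
6. If the enhancement disappears at the lower concentrations, lengthen the incubation or measure inhibition before returning to higher ones. Incubate arterial homogenate for 20 minutes with 1 µM deuterated 2-AG, and quantify 2-AG plus 1-AG by mass spectrometry. Most should be gone unless the enzyme is inhibited.

Enhancement in rings with undisturbed tone would support her conclusion, though it would not prove complete inhibition.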